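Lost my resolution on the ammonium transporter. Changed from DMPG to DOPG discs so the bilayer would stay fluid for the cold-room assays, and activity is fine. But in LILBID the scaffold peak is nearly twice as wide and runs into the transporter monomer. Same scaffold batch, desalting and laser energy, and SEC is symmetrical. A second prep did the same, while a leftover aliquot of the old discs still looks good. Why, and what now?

The likeliest cause is DOPG itself staying attached to the scaffold. It tends to survive desorption in nearly twice the numbers that DMPG does, and each molecule is also about 16% heavier, so the peak spreads upwards into your monomer. The repeat prep, clean SEC and good old aliquot argue against a bad assembly or an instrument fault.

The simplest fix is to use DMPG for LILBID and keep DOPG for the cold-room assays. Confirm that the DMPG discs are active at 25 to 30 °C, where they are fluid. Changing headgroup is unlikely to help, since DOPC, DOPS and even DMPC stay on the scaffold about as well as DOPG.

To rescue the current samples, step up the laser energy. A scaffold peak that narrows and moves towards its bare mass supports lipid adducts, though you will also dissociate more transporter oligomer. If it barely changes, try another ammonium acetate exchange, since PG carries sodium along. Empty DOPG discs will show how much scaffold signal lies under the monomer.

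If both experiments must use one batch, try POPG, which melts at about −2 °C and should give intermediate widths. Should the overlap persist, move the scaffold peak away by cleaving its tag or using a smaller variant, which also tends to keep fewer lipids, provided the transporter still fits and the scaffold dimer doesn't land on the monomer instead.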